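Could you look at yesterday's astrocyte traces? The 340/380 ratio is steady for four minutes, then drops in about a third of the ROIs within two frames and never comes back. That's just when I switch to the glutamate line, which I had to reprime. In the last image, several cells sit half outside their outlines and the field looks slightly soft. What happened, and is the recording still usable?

Most likely a bubble or pressure surge from the reprimed line shifted the coverslip, leaving the ROIs partly off their cells and the focus slightly out. Step through the raw frames at the switch. If everything jumps together, it's movement, whereas cells that vanish or abruptly lose both signals have detached or ruptured.

The first four minutes are fine. To recover the rest, register both channels with the same transform, or redraw the ROIs after the jump, then redo the background subtraction. Check every ROI and drop damaged cells. Because the focus changed and flow alone can trigger astrocyte calcium signals, I'd repeat it for glutamate amplitudes.

Next time, prime to waste, match the reservoir heights and test a switch between two buffer lines first.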